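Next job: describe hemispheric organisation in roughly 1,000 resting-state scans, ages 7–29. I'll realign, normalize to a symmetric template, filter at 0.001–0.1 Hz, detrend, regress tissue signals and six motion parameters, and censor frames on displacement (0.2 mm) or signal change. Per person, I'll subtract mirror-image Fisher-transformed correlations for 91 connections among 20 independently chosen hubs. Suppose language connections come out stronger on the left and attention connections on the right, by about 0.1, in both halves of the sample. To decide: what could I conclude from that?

Each asymmetry compares two connections in the same person over the same frames, so anything affecting both hemispheres equally largely cancels. That matters for head movement, which leaves residual correlations even after regression and censoring, especially in children. Its effects are mostly widespread or distance-dependent, and mirrored connections have identical lengths. To create this result, motion would have to favour the left in language regions and the right in attention regions, by about 0.1 on average, after censoring at 0.2 mm. That is implausible, although motion would deserve more attention in an analysis of subtle age trends.

A mirrored coordinate may also miss its exact functional counterpart, particularly around the asymmetric Sylvian fissure. The symmetric template reduces the anatomical mismatch, and choosing hubs independently avoids selecting on this sample's noise. Residual mismatch could alter individual magnitudes, but is unlikely to generate two coherent, opposing network patterns that agree with established hemispheric specialisation.

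The result would support the conclusion that resting connectivity among these hubs is lateralised by network, with language connections stronger on the left and attention connections stronger on the right, reproducibly within this sample. A Fisher difference of 0.1 is modest, corresponding roughly to correlations of 0.39 versus 0.30. It describes the group average across ages 7–29, and does not by itself establish developmental change or that individuals are globally left-brained or right-brained.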